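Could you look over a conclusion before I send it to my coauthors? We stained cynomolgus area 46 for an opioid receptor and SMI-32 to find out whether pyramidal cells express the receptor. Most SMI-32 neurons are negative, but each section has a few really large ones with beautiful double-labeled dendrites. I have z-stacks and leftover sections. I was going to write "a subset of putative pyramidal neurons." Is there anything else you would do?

Hold that phrase, including "putative." SMI-32 also stains occasional large multipolar cells, likely interneurons, and nobody could exclude them from your description. Their abundance is uncertain, but they might explain every cell you found. Use your stacks to connect those dendrites to cell bodies, and demand a pyramidal soma with a main apical trunk pointing toward the pia. Next, run neurogranin with your existing receptor protocol on the leftovers. Claim pyramidal expression if shape and overlap both support it. If you find multipolar cells and no overlap, write "probably interneurons." Mixed answers remain unresolved.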